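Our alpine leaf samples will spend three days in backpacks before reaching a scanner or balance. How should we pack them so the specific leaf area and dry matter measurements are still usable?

Keep them moist, cool, dark and uncrushed. Three days is longer than the ideal 24 to 48 hours, but most tough alpine leaves remain usable.

Cut whole shoots or rosettes with the leaves attached, taking a few spares. Wrap each sample in damp, wrung-out paper towel, seal it in a zip bag with a little air, and add a pencilled waterproof label. Carry the bags in a rigid, insulated box in the middle of the pack, aiming for 2 to 6 °C. A bottle of snow works well, with a sock around it so that nothing freezes. Store succulent or very hairy leaves without the towel, since they spoil when wet.

At the lab, recut the stems under water and rehydrate them in the dark at about 4 °C for 12 hours or so. Blot, weigh and scan the leaves, discarding any that are yellowed or water-soaked, then dry at 70 °C for 72 hours and reweigh. Pool 10 to 20 tiny leaves per sample.

For delicate species, photograph leaves flat beside a ruler on the day, then dry those same leaves in envelopes with silica gel. That secures specific leaf area, though dry matter content still needs a saturated mass from a portable milligram balance.

Before leaving, measure some similar leaves fresh and a matched set after three days packed, so you know your storage bias.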